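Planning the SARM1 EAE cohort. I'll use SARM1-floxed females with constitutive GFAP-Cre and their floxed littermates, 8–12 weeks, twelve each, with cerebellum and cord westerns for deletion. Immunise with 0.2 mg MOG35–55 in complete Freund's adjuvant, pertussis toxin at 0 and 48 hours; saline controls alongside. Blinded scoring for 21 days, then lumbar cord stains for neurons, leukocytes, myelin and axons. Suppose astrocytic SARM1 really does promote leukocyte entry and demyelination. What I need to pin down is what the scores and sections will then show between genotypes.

Let's put the clocks side by side. Constitutive Cre has had at least eight weeks to act, against protein turnover on a rough scale of days, so leftover SARM1 in recombined astrocytes should be negligible. Assuming a C57BL/6 background, 0.2 mg of peptide is a standard dose, with onset at roughly days 10 to 14 and a peak around days 15 to 20. Day 21 therefore catches infiltration and demyelination. Could induction saturate the score? Controls typically peak near 3 on a five-point scale, leaving room to see a reduction, although a very subtle one could escape us.

Now we ask where else Cre acts. Some GFAP-Cre lines recombine in radial glia, deleting the gene in many neurons and oligodendrocytes too. Neurons are rich in SARM1, so a large drop on a whole-tissue western, particularly in cerebellum, would not establish astrocyte specificity. This could contribute appreciably to axon preservation. To overturn our prediction, however, deletion elsewhere would have to worsen disease enough to cancel the astrocytic benefit, whereas losing neuronal SARM1 should be neutral or protective. It limits attribution, and a Cre reporter with cell-type markers would show by how much, but the expected direction holds.

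So we expect immunised Cre-positive mice to have lower peak and cumulative scores than their floxed littermates, possibly with later onset. Their lumbar cords should show fewer infiltrating leukocytes, smaller demyelinated areas and better-preserved axons. Neuronal counts may also be better preserved, though probably less strikingly by day 21. Protection should be partial, because peripheral T-cell priming still occurs, and saline controls of both genotypes should score zero with normal sections. That pattern would fit the proposed astrocytic role, while the axonal and neuronal sparing would be the parts least securely assigned to astrocytes.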